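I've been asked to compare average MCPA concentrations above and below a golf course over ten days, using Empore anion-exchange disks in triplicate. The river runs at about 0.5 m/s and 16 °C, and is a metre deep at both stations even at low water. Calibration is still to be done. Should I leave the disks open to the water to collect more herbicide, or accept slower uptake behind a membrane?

The obvious fear is that conditioned disks will be stranded and dry out, but a metre of water takes care of that. What I haven't accounted for is time. I'm choosing a device by how quickly it collects, when it must also survive the exposure and still be collecting at the end. A collector that deteriorates may give me nothing to analyse, and one that nears equilibrium stops keeping a running total.

Ten days could take an open disk past both limits. In a river like this, bare disks can begin to lose their structure at around a week. The cause is unknown, so I can't assume that a sheltered spot would save them. They also equilibrate sooner, so dividing by the full ten days would understate a steady concentration. With their greater scatter as well, I could miss a real contribution from the course, if I could process the disks at all.

I'll take the membrane, then, and save bare disks for yes-or-no surveys of one to four days. I'll use 0.2 µm polyethersulfone and calibrate the complete sampler in river water. Even with a cover, some herbicides reach half of equilibrium in six days, so I need to fit the rate constant k for MCPA and calculate ln(2)/k. If that falls short of ten days, I'll keep the full deployment only if including the later points barely changes the uptake slope. Otherwise I'll run two consecutive five-day sets.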